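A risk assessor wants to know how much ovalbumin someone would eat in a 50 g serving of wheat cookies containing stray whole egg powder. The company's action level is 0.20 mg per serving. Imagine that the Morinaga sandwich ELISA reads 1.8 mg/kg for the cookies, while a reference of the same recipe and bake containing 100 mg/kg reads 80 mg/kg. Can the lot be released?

**1. What intake does the existing reference suggest, and why is it misleading?**

It gives 1.8/0.80 × 0.050 kg, or about 0.11 mg, which appears to pass. However, this kit recovers little over a third of the ovalbumin in such cookies at a few mg/kg. Correcting with four fifths roughly halves the concentration, and the calculated intake inherits that error.

**2. What reference does the intake decision require?**

The action level corresponds to 0.20 mg/0.050 kg, or 4 mg/kg. Add diluted egg powder premix to matching dough so that ovalbumin added divided by finished cookie mass equals 4 mg/kg. Bake it like the product and extract it alongside the samples, with a blank and references on either side. Release requires a reading below the 4 mg/kg reference by more than the measurement uncertainty.

**3. What should happen to the lot meanwhile?**

At a plausible recovery of 0.36, a serving contains 1.8/0.36 × 0.050, or 0.25 mg. That exceeds the action level, so hold the lot until the references are measured.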